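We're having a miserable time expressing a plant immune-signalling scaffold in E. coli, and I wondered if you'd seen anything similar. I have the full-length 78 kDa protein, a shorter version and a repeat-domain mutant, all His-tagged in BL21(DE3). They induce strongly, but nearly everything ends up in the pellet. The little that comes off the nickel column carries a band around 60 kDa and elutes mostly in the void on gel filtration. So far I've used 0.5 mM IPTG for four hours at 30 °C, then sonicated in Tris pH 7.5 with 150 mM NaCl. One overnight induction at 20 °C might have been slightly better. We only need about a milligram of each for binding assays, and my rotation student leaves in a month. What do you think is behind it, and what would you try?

Your protein is most likely misfolding because it is made too fast, and the 60 kDa band is probably GroEL bound to it. The void peak fits aggregates or chaperone complexes. A truncation product is less likely, especially if the band is the same size for all three constructs, and an anti-His blot or mass spectrometry will settle that.

With a month left, I would run the first three steps in parallel.

1. Slow expression down. Grow 50 ml cultures to an OD600 of 0.6, chill them, and induce with 0.05 or 0.2 mM IPTG overnight at 16 °C. Include Rosetta 2 if the gene isn't codon optimised.

2. Improve the buffer. Try 50 mM HEPES pH 7.5 to 8, 500 mM NaCl, 10% glycerol, 1 mM TCEP, 20 mM imidazole, protease inhibitors and nuclease, and sonicate in short bursts on ice.

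3. Clone all three as His-MBP fusions now, as this is the change most likely to help. His-SUMO is a good smaller alternative. Check the truncation boundaries against AlphaFold, since cutting into a repeat can expose its hydrophobic core.

4. Wash the loaded resin with 5 mM ATP, 10 mM MgCl2 and 50 mM KCl to release GroEL. If your protein then precipitates, it probably never folded.

5. Choose conditions by gel filtration, because MBP can keep misfolded protein soluble. Scale up whichever gives a peak clear of the void. Even 0.25 mg per litre means only four litres per construct, and you can leave MBP on for binding assays, with MBP alone as a control.

If everything is still aggregated after two weeks, switch to a well-defined binding domain or coexpress a known partner. For full-length protein, insect cells are the best fallback but will probably outlast the rotation. Transient expression in Nicotiana benthamiana could give your student co-immunoprecipitation results within two weeks. I wouldn't spend the month refolding a scaffold this large.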